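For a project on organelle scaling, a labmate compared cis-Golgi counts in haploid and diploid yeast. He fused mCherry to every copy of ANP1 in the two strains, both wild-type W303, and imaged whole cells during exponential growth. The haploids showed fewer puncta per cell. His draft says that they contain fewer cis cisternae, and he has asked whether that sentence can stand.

Dismissing the lower count as a marker artefact would discard a reasonable result. Anp1 can mislead when glycosylation or Golgi recycling is defective, because cells may not tolerate the tag or may lose the enzyme from existing cisternae. That calls for a marker from another pathway. His strains are both wild type, and a difference in ploidy introduces neither defect. He should keep Anp1 and let the sentence stand, reporting variation between independent cultures and giving cell volumes alongside the counts, since diploids are larger.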